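Cells given plenty of one input may still lack something else that they need to use it. Mouse B cells stimulated to switch antibody class produce fewer IgE-positive cells after short spells without serum. The stimuli never left, but serum's glucocorticoid hormones did, and replacing these restores the response.

Similarly, fibroblasts given labelled galactose reportedly build less of it into lipids when glucose is lowered. The tracer is as plentiful as before, but the cells probably lack energy and raw materials. In each case, output depends on something besides the input being watched.

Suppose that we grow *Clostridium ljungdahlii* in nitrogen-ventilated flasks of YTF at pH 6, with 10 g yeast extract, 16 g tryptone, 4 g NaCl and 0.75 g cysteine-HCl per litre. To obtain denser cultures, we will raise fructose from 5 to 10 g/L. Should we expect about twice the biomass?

The plan raises demand while leaving every supporting supply fixed, so the scarcest will govern the return. Fructose is the watched input, like the stimuli or tracer, and the counterpart of hormone or glucose is known to be iron. Expect a long, flat stretch of sugar consumption with little extra biomass, inviting the conclusion that the strain cannot tolerate its own acid.

Restoring the ordinary recipe would help the mammalian cells, but standard YTF is iron-limited even at 5 g/L fructose. There, adding 20 µM iron(II) roughly halves batch time and lifts OD from about 1.2 to 2. Total demand is around 5 µmol per gram of fructose, so 10 g/L should need 50 µM, of which the medium provides roughly 5. Start with 45 µM, or 12.5 mg/L iron(II) sulfate heptahydrate. Because this dose is extrapolated, check that the CO₂ production rate rises until the sugar is spent.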